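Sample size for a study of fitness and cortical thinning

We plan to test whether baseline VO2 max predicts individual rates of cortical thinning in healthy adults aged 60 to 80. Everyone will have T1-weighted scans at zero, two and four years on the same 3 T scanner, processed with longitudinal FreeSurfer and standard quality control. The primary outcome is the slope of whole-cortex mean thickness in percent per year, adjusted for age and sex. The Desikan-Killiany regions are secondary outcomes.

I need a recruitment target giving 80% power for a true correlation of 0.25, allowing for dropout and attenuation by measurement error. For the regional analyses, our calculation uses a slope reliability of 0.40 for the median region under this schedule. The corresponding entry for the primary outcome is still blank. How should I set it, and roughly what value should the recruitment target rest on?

Slope reliability depends on how much people truly differ in thinning relative to the error in each fitted slope. With scans at zero, two and four years, that error variance is the single-scan error variance divided by eight. Healthy adults differ only modestly in thinning, so even a very repeatable thickness measurement can give a noisy rate.

It is tempting to enter 0.8 or so because the whole-cortex mean averages 68 regions. That gain requires largely independent errors, whereas all your regions come from the same image. Head motion, hydration, positioning and changes in gray-white contrast can shift estimated thickness across much of the cortex together. Averaging removes local noise but keeps this shared error. It also removes true regional differences in thinning, so the signal variance shrinks along with the noise.

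Using one scanner rules out differences between sites, and longitudinal FreeSurfer reduces processing variability. Neither removes what was different about a participant or the scanner on a given day, and quality control mainly catches the conspicuous failures.

For illustration, a single-scan error of 1% gives a slope error variance of 0.125. If true slopes have a standard deviation of 0.3% per year, reliability is 0.09 divided by 0.215, or about 0.42. Those inputs are assumptions, but they show how easily the global value could land beside your regional one. I am fairly confident that you should not budget for a large improvement, though much less sure of the exact figure.

At 0.40, your true correlation of 0.25 becomes about 0.16, requiring roughly 310 completers at a two-sided alpha of 0.05. Allowing a VO2 max reliability of 0.9 raises that to about 350. Assuming 0.8 for the slope would halve the sample and leave you with about 50% power if 0.40 proved right.

I would enter 0.40 and recruit about 470, assuming 25% are lost to dropout or unusable scans. Before fixing the budget, check that value by fitting a mixed model to whole-cortex thickness in an existing cohort of similar age with at least three visits, since same-session rescans would miss the day-to-day error.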